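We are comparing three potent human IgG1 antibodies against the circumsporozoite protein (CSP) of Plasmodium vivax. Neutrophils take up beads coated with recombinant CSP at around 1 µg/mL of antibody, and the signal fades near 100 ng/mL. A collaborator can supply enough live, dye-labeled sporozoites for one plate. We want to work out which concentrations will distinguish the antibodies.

Begin with what produces the signal. A neutrophil engulfs a particle when bound IgG clusters enough Fc receptors. Bound IgG per unit area equals accessible epitope density multiplied by occupancy, so a target with denser epitopes needs lower occupancy, and therefore less antibody.

The bead threshold thus partly describes the bead. Dense, repetitive native CSP may cross that threshold much sooner, and potent antibodies can drive sporozoite uptake at a few ng/mL. Bead doses would probably overshoot, and they can kill parasites directly.

Accordingly, start near the bead floor and descend: 125, 25, 5, 1, 0.2 and 0.04 ng/mL, plus a no-antibody control. Opsonize 10,000 sporozoites for 25 minutes at 37°C, centrifuge with 10,000 neutrophils, and incubate for another 25 minutes. Keep volume and parasite count fixed, since binding can deplete such dilute antibody.

The density explanation is unproven, and this range is extrapolated from limited evidence in rodent parasites. For P. vivax, shift lower if uptake is uniformly high, or extend upward with viability checks if it is still climbing.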